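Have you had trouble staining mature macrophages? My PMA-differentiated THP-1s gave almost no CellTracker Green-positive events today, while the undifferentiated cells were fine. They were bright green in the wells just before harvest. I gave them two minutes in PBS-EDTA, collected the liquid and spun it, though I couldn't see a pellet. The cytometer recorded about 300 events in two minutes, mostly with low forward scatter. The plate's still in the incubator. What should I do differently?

Your macrophages are almost certainly still on the plate. They were green before harvest, so the staining worked, and no pellet plus a few low-scatter events means you collected mostly debris. PMA-treated THP-1s stick far too tightly for two minutes of EDTA.

Look at the wells now. If the cells were left in medium and look healthy, you can harvest them today, probably without restaining. If they've dried or sat in EDTA for hours, start fresh.

Rinse twice with calcium- and magnesium-free PBS, then add Accutase for 10 to 20 minutes at 37 °C. Once they round up, pipette across the whole surface, collect into medium and pool with a rinse. Check that the wells are empty before spinning at 300 to 400 g for five minutes. Use polypropylene tubes and resuspend in about 300 µL of cold PBS with 2% FBS and 2 mM EDTA to limit sticking.

For protease-sensitive surface markers, use 5 mM EDTA on ice for 20 to 30 minutes instead. A cell lifter will remove stragglers but kills some, so include a viability dye.

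At the cytometer, check that the cells are on scale, since they'll have higher side scatter, and use unstained differentiated cells as your negative because they're more autofluorescent.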